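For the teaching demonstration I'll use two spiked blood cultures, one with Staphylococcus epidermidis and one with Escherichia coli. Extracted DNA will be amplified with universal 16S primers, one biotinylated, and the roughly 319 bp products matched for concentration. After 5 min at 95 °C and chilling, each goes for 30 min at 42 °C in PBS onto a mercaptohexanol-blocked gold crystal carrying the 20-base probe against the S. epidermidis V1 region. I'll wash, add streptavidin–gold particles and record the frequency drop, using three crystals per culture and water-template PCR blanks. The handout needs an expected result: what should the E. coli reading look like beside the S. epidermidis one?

The crystal responds to bound mass, mostly gold particles held by biotin. Both cultures will yield biotinylated product, so all the discrimination must come from the probe.

Could the E. coli product cross-hybridize? The primers bind conserved sequence, but V1 is highly variable, and these organisms are very distantly related. A false signal would require a nearly matched duplex surviving 42 °C in PBS and washing. One or two mismatches might permit that, as with another staphylococcus, but E. coli should have many across these 20 bases, so appreciable capture is unlikely.

With no captured target, I would see only drift and a little sticking of DNA or particles. Mercaptohexanol and washing should keep that small. The water blanks show the particle and primer background, and matching the product concentrations makes the comparison fair.

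For the handout, I would predict a clear frequency drop for S. epidermidis and a much smaller E. coli reading, at or close to the water-template blank, though not necessarily zero. Both cultures amplify, but only the S. epidermidis product is retained by the probe and recruits substantial gold.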